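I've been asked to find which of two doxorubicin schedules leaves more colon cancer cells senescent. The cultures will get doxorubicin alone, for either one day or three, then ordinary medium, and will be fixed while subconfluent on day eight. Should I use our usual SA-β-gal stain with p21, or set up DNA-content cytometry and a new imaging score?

I'd be judging a drug's effect through a colour that the drugged cells' own enzyme has to make. That goes wrong when a treatment disables the colour-making step, since a pale cell then says nothing about its state. A day of bafilomycin A1 does this to SA-β-gal: staining is nearly gone a week after washout, probably from lasting lysosomal disruption, in cells that otherwise look senescent.

But that takes a lysosomal inhibitor, and neither schedule includes one. After doxorubicin alone, the stain broadly tracks the other signs of senescence. I'll use the usual method, staining at pH 6 for equal times, with untreated cells alongside, and compare the fractions positive for both markers.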